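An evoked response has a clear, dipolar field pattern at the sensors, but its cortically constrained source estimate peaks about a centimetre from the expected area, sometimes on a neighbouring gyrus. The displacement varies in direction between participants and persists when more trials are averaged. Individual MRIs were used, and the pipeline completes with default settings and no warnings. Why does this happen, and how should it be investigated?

The likeliest cause is MEG to MRI coregistration error. It differs between participants, survives averaging and triggers no warnings. The cortical constraint can magnify it: after a shift of a few millimetres, a neighbouring gyrus with a suitable orientation may fit better than the true source. Next come inaccurate dipole orientations from a coarse mesh, poor segmentation or surface normals that don't follow the cortical columns. Real anatomical variation is also possible if the expected area comes from an atlas.

The quickest test is to fit a freely oriented dipole to the rising phase of the response in a few participants, viewed on their own MRIs. If it lands correctly, suspect the constraint or inverse method. Inspect the surfaces, then try a denser mesh if yours is coarse, or a loose constraint of 0.2, plus depth weighting for minimum norm. For fixed orientations with clean data and a still head, try link vectors joining corresponding white and pial vertices, and check whether the fit improves. Patch-averaging the normals of an already dense white mesh probably turns them too little to help.

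If the dipole fits well but is also displaced, overlay the digitised points on the MRI scalp. Look for mismatched ear landmarks, tilt and gaps above 2 to 3 mm, and check coil fits and head movement. Realign using the head shape, including the nose, and recompute the forward model.

Finally, perturb the alignment by about 3 mm and 3 degrees. If the peak hops between gyri, report a regional estimate. If it stays put with good alignment, check it against an individual functional localiser, since the location may be real.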